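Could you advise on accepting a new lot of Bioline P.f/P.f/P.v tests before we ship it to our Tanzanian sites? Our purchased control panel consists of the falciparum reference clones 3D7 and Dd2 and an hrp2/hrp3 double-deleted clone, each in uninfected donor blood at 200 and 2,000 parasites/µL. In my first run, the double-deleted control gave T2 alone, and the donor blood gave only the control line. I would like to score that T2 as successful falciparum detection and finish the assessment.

What a solitary T2 means depends on which species could be in the sample. In patient blood, this pLDH line can also react with malariae and ovale, apparently in most such infections, so the pattern leaves the species unresolved. Your controls are known falciparum clones in uninfected blood. No other parasite is there to react, and T2 alone is just what a double-deleted clone should give. Score it as falciparum detected, with no further species testing.

Finish the lot check in the usual way.

1. Write down the replicate numbers and acceptance criteria from your quality procedure before running more cassettes. Note the lot number, expiry date and storage history.
2. Thaw and mix the controls as the supplier directs, and avoid refreezing them.
3. Run every clone at both densities alongside the donor blood. Include an accepted lot for comparison if you have one.
4. Follow the insert for blood volume, buffer and reading time. Record any cassette lacking a control line as invalid, and repeat it.
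5. Have two people read each line independently. Expect T1 and T2 from 3D7, T2 alone from the double-deleted clone, and no T3 anywhere. Dd2 lacks hrp2 but retains hrp3, so it may show T1, particularly at the higher density.
6. Calculate the fraction of valid replicates detected for each line, clone and density. Look closely at 200 parasites/µL, where pLDH lines may be faint or absent, because the double-deleted clone has no other line to reveal it.
7. Release the lot if it meets your criteria. Otherwise, hold it and repeat with fresh aliquots before contacting the supplier.

Your report will describe falciparum detection only. Laboratories disagree about how much T2 reacts with other species, so the sites should check that against PCR in their own patients. It has no bearing on how you score this panel.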